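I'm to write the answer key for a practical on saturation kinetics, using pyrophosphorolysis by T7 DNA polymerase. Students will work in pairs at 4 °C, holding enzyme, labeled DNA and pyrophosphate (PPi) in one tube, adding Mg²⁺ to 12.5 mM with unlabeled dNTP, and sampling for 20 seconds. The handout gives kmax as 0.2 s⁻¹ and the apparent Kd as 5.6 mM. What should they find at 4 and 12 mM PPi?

One of these tubes will be far from equilibrium throughout sampling. Tables of solubility say nothing about how fast a solid appears. Binding calculations can mislead too, since the step that needs a cofactor may have speed to spare.

At 12 mM, PPi is over twice its solubility with magnesium and nearly equals the total metal. If I trusted those figures, my key would predict a slump, and I'd penalize students whose rates correctly went up.

Because the two ingredients meet only at the start, the class has about 30 seconds before precipitation. The rates also remain hyperbolic here, probably because reverse chemistry, at 140 s⁻¹, is so far ahead of nucleotide release, at 1.7 s⁻¹. My key will give 0.083 s⁻¹ at 4 mM and 0.14 s⁻¹ at 12 mM, with no factor for metal occupancy. I'll time the clouding in the class buffer beforehand, and underline two instructions on the handout: add the Mg²⁺ last, and quench the final sample by 20 seconds.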